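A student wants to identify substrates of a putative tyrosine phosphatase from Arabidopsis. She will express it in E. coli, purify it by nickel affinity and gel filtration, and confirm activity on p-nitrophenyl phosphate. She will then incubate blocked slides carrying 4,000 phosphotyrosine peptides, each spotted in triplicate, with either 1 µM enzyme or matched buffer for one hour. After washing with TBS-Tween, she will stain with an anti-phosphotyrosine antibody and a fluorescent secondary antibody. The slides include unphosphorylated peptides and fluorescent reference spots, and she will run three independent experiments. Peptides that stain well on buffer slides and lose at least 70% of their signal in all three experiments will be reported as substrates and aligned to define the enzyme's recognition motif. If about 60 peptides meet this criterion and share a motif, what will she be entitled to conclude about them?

A spot dims when less antibody binds to it. Removing the phosphate would do that, but so would removing the peptide or covering the phosphotyrosine, and the student's conclusion depends on telling these apart.

Several dull explanations are already unlikely. Poor printing or uneven staining should not strike the same triplicate spots in three experiments. The reference spots account for scanner differences, the unphosphorylated peptides show that staining requires phosphate, and the buffer slides cover spontaneous loss during the hour.

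Now consider what else the enzyme could do. At 1 µM, it may bind certain phosphopeptides without hydrolyzing them. TBS-Tween is a mild wash, and on a densely packed spot a protein that lets go can quickly rebind. Any enzyme that stays could block the antibody. Because binding depends on sequence, this would be reproducible and would yield a shared motif, just as catalysis would.

Doesn't the activity on p-nitrophenyl phosphate settle it? It makes dephosphorylation more plausible, and an efficient phosphatase should release its products. But this small, reactive compound is hydrolyzed even by enzymes that act poorly on phosphotyrosine peptides, and hers is only a putative tyrosine phosphatase. A trace E. coli protease could also produce a motif by clipping particular sequences off the slide, although two purification steps make that a smaller risk.

A catalytically dead mutant might seem the obvious control, but such mutants often cling to true substrates. Dimming by the mutant would therefore be ambiguous. It is more informative to look for the product, by incubating a dozen representative hits and a few unaffected peptides with enzyme in solution and analyzing them by mass spectrometry. Dephosphorylation leaves an intact peptide 80 daltons lighter, proteolysis leaves fragments, and binding leaves the mass unchanged.

From the arrays alone, she can confidently conclude that her preparation reduces antibody binding to about 60 peptides with a common motif. They may well be substrates, but she should call them candidates until she has seen the mass shift. That result would support a motif for dephosphorylation in vitro, while leaving open whether the parent proteins are substrates in Arabidopsis.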